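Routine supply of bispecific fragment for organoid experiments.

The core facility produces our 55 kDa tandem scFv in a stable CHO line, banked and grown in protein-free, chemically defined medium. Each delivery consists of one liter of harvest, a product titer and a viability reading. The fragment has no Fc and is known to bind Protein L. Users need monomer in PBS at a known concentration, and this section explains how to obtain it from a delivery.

Use Protein L capture followed by size exclusion. That pairing can fall short when a harvest contains bovine serum or plasma, because IgG, albumin–product complexes and kappa chains can enter the eluate, and the roughly 50 kDa kappa species stays with the monomer during sizing. In those circumstances, Protein G is useful for retaining IgG while the fragment runs through. Our line is banked and grown in protein-free medium, so these bovine contaminants are absent and the usual two columns are appropriate.

1. Centrifuge and filter the harvest, because cell debris fouls the resin. Set aside a small sample for tracing any losses later.
2. Load directly onto Protein L equilibrated in PBS, using the titer to stay within the column's capacity. There is no bulk albumin to remove by precipitation.
3. Wash with PBS until the UV trace is flat, so that unbound host proteins leave before the product does.
4. Elute with the resin's recommended acidic buffer into tubes containing neutralizing buffer. Keeping the acid exposure brief protects the fragment.
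5. Exchange into PBS at pH 7.2 and concentrate gently, since a small injection volume improves separation on the next column.
6. Inject onto Superdex 200 and collect narrow fractions. Aggregates and dimer must be separated out because they can differ from monomer in apparent potency.
7. Run gels of the peak fractions with and without reducing agent. These reveal degradation and disulfide-linked multimers that the trace may conceal.
8. Pool the fractions containing clean monomer, starting after the dimer shoulder to keep larger forms out of the stock.
9. Sterile-filter the pool for culture use and determine its concentration from absorbance at 280 nm and the construct's extinction coefficient. Record recovery against the delivered amount so that any decline in column performance is noticed.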